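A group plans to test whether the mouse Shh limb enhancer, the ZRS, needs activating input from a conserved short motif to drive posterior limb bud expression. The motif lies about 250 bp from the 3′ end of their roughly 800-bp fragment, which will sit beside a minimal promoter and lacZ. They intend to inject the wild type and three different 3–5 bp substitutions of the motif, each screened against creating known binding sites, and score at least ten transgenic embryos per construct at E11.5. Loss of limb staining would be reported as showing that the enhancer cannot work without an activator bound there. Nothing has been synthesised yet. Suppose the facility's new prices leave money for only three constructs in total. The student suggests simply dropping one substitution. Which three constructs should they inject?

You need the wild type, since a loss of staining means little without a positive rate from the same vector and facility. Integration effects are a nuisance, but ten or more independent embryos per construct should distinguish strong posterior expression from its loss, and E11.5 is a suitable stage. So the choice is how to spend the other two slots.

Your student's plan has a real merit. Screening cannot exclude creating an unknown repressor site, and two different substitutions giving the same loss would make that accident unlikely. But would their agreement support the sentence you want to publish?

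Reading a dead mutant as a missing essential activator works best for a compact element that simply adds up positive inputs. The ZRS also uses repression to keep Shh tightly confined, and its parts do different jobs, with much of the posterior patterning information lying towards the 5′ end and the 3′ portion contributing to action over long distances. Your reporter puts it beside a promoter, so the roughly 550 bp upstream of the motif might be sufficient. The motif could then serve to counteract inhibition from neighbouring sequence. In that case every substitution would abolish staining, even though the enhancer could work without the motif once those neighbours were gone. That is only a possibility, but a second substitution cannot test it.

Removing the motif together with the last 250 bp or so can. If the substitution is silent and this truncation stains, the enhancer can work without the motif, and your claim would have been wrong, whether through native repression or an accidentally created site. If both are silent, two different kinds of lesion support a requirement in this assay, although the truncation removes other sites too and neither shows that an activator binds. If both stain, the motif is dispensable here. You give up some assurance about the substitution's specificity in exchange for a direct challenge to your conclusion.

I'm fairly confident that is the better trade. Inject the wild type, the substitution that most thoroughly disrupts the motif, and a 3′ truncation ending just before the motif.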